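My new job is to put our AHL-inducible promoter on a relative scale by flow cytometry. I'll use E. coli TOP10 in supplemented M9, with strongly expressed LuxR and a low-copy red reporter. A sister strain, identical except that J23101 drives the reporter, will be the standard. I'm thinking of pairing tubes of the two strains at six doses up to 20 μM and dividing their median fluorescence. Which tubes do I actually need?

J23101 gives less signal when cells like mine have both LuxR and AHL. At 20 μM I should expect about a quarter of its normal output, with a smaller loss at lower doses. That happens inside the cells, so a cytometer won't spare me. My paired tubes would inflate the top ratio roughly fourfold and bend the curve.

So I need just one condition for the standard, which is solvent without AHL. I'll sample everything in exponential growth, subtract autofluorescence, and divide the test median at every dose by that one solvent-only median.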